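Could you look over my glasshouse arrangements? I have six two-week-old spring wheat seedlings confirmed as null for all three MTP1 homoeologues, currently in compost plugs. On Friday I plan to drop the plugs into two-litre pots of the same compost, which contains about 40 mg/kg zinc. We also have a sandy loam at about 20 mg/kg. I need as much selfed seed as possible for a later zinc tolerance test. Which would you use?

Wash every bit of compost off those roots and move them into half sand, half perlite, giving complete feed with only 0.005 µM ZnSO₄ three times weekly to maturity.

Expect no selfed seed from either of your options. These plants lack the nodes' zinc buffer, so your compost would poison both pollen and carpels. The loam may give normal height, but the ears would still be empty.

Experience with this rescue is slim, so grow wild-type siblings alongside, look for black iodine-stained pollen just before flowering, and compare seed set.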